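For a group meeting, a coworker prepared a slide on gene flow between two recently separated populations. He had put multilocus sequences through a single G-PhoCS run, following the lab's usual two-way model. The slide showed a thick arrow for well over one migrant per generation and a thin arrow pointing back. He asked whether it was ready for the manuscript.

Those arrows could have donor and recipient backwards, or show imbalance where exchange is even. Past approximately one migrant per generation, G-PhoCS reruns can disagree about strength and direction, likely because the populations behave almost as one. He should compare three or more separately seeded runs without averaging away conflicts. Since not every dataset need behave this way, he should also repeatedly fit matched simulations with known one-way and symmetric flow. Until both support his arrows, the figure should carry a plain connecting line labelled "high gene flow, direction unresolved."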